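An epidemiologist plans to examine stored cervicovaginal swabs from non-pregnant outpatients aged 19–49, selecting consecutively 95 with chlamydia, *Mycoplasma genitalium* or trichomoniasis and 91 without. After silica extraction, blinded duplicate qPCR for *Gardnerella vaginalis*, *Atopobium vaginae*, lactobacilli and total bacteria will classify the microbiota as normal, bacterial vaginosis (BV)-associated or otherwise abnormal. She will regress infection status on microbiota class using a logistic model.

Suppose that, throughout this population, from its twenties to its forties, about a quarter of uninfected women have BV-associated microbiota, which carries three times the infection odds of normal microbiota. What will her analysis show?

Her analysis will very probably show a significant positive association between BV-associated microbiota and infection, with an odds ratio near 3 relative to normal microbiota.

About 23 of the 91 uninfected women should have BV-associated microbiota. If few women fall in the otherwise abnormal class, tripling odds of 1 to 3 gives odds of 1 to 1, or about 47 of the 95 infected women. These counts give a rough 95% confidence interval of 1.6 to 5.6, somewhat wider if the third class is sizeable. Selecting women by infection status changes the model's intercept but preserves the odds ratio.

The groups were not matched for age, and younger women may well have more infections. To confound the result, however, age must also be related to microbiota class. Here the BV-associated share among uninfected women is about a quarter at every age, and the threefold odds apply throughout, so even a much younger case group would not inflate the estimate. Adjusting for age should leave it at about 3, within sampling error.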